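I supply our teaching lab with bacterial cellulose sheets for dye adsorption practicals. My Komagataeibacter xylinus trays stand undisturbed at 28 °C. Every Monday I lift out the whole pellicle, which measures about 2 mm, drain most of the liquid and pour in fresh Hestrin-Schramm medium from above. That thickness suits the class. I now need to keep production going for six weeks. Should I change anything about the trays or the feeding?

You remove the pellicle before you pour, so the fresh medium has nothing to submerge. Feeding causes trouble when a floating pellicle is left in to thicken, because it can go under and a separate sheet then forms above it. That calls for anchoring it in mesh with roughly 1 mm openings at the initial surface. Your trays need no such support. Keep harvesting first, retain some culture liquid as inoculum, refill aseptically to the same level and leave them still for the week. Restart from stock if the sheets weaken.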